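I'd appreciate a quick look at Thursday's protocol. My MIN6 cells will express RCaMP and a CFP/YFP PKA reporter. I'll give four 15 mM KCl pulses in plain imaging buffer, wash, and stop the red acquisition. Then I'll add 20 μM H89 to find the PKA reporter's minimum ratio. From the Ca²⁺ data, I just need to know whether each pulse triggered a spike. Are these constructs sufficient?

Yes, they are. RCaMP misses continuing spikes when MIN6 cells are pulsed with KCl in the presence of H89, and that design needs YC-Nano50 in parallel cells. Your H89 goes in after the Ca²⁺ recording ends, so all four pulses occur without inhibitor, where RCaMP detects KCl-evoked spikes. A second indicator is unnecessary for your yes-or-no question. Use a fresh dish for each run, follow the protocol as written, and read the spikes from the red trace.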